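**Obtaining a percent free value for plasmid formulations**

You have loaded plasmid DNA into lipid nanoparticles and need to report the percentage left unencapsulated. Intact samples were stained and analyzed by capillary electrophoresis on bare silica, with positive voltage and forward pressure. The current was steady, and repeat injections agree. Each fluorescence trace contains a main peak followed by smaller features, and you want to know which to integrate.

Rerun the samples with electroosmotic flow suppressed and the polarity reversed. Your present conditions suit free mRNA, but free plasmid overlaps the stained particles. Integrating the shared peaks overestimates free DNA, while the lack of a separate peak can be mistaken for full encapsulation.

1. Use a 50 µm silica capillary, 40 cm long and 30 cm to the detector. Replace the NaOH rinse with one minute of dynamic neutral coating solution.
2. Fill with 25 mM Tris, pH 8.0, containing SYBR Green at 1:10,000.
3. Stain the intact sample by adding 10% by volume of 1:100 dye. Inject for 10 seconds at 1 psi.
4. **Separate at −10 kV with 0.6 psi forward pressure.** Use 488 nm excitation and 520 nm detection. Look for free DNA around 2–3 minutes and particles around 4–7.5 minutes.
5. Adjust the voltage-to-pressure ratio if the peaks crowd together. A magnitude of 15–25 kV/psi is only a starting guide, since it comes from normal polarity.
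6. Spike an intact aliquot with plasmid and confirm proportional growth of the early peak.
7. Treat another aliquot with 10–50% propanol for ten minutes at room temperature, then stain and run it. Signal should move to the early peak. Use a level where release plateaus. Avoid Triton, whose micelles might interfere.
8. Calibrate the unspiked intact and disrupted aliquots against matrix-matched plasmid standards, correcting for dilution. Calculate percent free = 100 × free concentration / total concentration. Raw area fractions read too high because enclosed DNA is shielded.

Support for this procedure is limited to a plasmid of about 3 kb in a few formulations, so establish recovery, linearity and detection limits with your own spikes and dilutions. External DNA–lipid complexes may count as free. Retain normal polarity for free mRNA and for batch or ageing profiles, since reversal distinguishes particle subpopulations poorly.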